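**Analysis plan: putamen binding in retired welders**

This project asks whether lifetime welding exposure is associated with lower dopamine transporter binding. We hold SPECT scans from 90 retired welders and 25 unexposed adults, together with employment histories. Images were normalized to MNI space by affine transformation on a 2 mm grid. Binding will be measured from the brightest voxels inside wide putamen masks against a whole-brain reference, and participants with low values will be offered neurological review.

Most analysts would begin by taking the brightest 1,250 voxels from everyone. That would make referral depend partly on skull size. Because the striatum scales with intracranial volume to a power near 0.4, it comes out of affine normalization too big in small heads and too small in large ones. An unvarying count flatters the former and penalizes the latter.

Our count per side will instead be N = round(1250 × DET^0.6), with DET the absolute determinant of the native-to-template linear transform, expressed in millimeters. A typical DET of 1.4 gives about 1,530 voxels. We will confirm that smaller heads receive larger counts and that every mask has room to spare.

The outcome will be (mean of those voxels / reference uptake) − 1 on the weaker side. Referral thresholds will be derived afresh on this scale. Our control group is too small to fit a dependable regression correction instead.

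This adjustment has limited validation, so we will plot control values against DET before and after applying it. Some positive trend will probably persist.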